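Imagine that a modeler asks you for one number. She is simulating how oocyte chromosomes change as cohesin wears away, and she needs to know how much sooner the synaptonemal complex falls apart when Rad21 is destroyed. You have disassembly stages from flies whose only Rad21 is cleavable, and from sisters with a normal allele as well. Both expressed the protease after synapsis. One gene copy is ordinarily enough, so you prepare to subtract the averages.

That subtraction could give her only half the real effect. The sisters also installed cleavable subunits, and cutting those out can destabilize the structure despite the normal allele. A null heterozygote never suffers that loss. So collect flies with only cleavable Rad21 and no protease, and subtract the fully cleaved group's mean stage from theirs. Give her the heterozygotes separately, labeled as partial loss. Labs disagree about how general this is, so check your own heterozygotes with and without protease before she fits anything.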